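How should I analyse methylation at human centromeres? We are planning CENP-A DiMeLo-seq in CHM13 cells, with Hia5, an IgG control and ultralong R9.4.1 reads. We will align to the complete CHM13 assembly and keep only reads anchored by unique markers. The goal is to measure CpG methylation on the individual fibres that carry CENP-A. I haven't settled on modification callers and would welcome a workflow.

Best answer. Mismapping is the familiar fear in satellite DNA, but your uniquely anchored reads and matching assembly address it.

The subtler issue is that you will select molecules for carrying a label, then measure something else in the signal which that label perturbs. Such selection gathers the hardest cases for a classifier, probably because mixed signals fall outside its experience. Here the CENP-A fibres will be rich in 6mA, where Megalodon's all-context model loses much of its CpG accuracy. Choosing it for its two outputs could misstate their methylation in either direction, while genome-wide figures still looked respectable.

Take CpG calls from Nanopolish or nanoHiMe. Both use hidden Markov models and stay accurate alongside 6mA, with almost nothing gained by modelling it explicitly. Treat log-likelihood ratios of 1.5 and above as methylated, treat −1.5 and below as unmethylated, and leave the remainder out of your fractions. Identify CENP-A fibres separately, by calling 6mA with nanoHiMe in approximately 50-bp windows. A log-likelihood ratio of 32 is a stringent initial cutoff to tune against IgG. Finally, link the two call sets by read identifier and position.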